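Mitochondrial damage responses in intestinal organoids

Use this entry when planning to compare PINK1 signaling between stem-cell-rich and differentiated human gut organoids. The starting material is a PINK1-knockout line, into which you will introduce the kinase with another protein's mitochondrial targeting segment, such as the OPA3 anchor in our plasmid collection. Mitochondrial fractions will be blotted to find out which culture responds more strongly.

Use HSP60 residues 1–27 fused to PINK1 111–581, and score phospho-Ser65 ubiquitin.

1. Preserve everything from Ile111, because later starts fail to activate.
2. Depolarize, starting with 10 µM CCCP for 3 hours, because the fusion still requires it.
3. Never score abundance as activity. OPA3-anchored PINK1 accumulates but stays silent in Flp-In T-REx HEK293 cells.
4. Compare both fusions with wild type and kinase-inactive D384A, with and without CCCP, since anchor results differ between labs and are unsettled in organoids.
5. Expect the HSP60 fusion to respond, then use it for both cultures.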